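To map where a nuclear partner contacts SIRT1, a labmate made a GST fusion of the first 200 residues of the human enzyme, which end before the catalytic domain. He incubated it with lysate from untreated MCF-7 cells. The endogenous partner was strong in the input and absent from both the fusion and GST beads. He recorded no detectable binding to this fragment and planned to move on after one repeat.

Run the repeat as planned, with the GST control and a stain confirming intact bait. A blank lane can be deceptive when a sirtuin's active site must recognize an acyl group that the cells have already removed, and nicotinamide before harvest can then help. This bait has no catalytic domain, so it has no substrate pocket to favor acylated prey over product. Untreated lysate is appropriate. If the lane stays blank, his reading stands: this fragment alone does not detectably retain the partner under these conditions.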